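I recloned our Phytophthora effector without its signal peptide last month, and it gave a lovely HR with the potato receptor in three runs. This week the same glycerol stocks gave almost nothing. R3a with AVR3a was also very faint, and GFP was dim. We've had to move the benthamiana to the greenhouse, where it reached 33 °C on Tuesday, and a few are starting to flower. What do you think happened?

Heat is much the likeliest cause, with ageing plants adding to it. Agrobacterium transfers T-DNA poorly above about 28 °C, many immune receptors signal less well when hot, and flowering plants express less. Because GFP and R3a with AVR3a faded too, this is a general expression problem and gives you no reason to doubt your three good runs or reclone.

Repeat with unstressed plants four to five weeks old, without flower buds. Keep them at 20 to 24 °C for several days before infiltration and until scoring. The first two days after infiltration matter most, and an indoor shelf with LED lights will do. Sow more now, since the flowering plants will not regain their best performance.

A less likely cause is poor cultures or a bad batch of buffer. Streak afresh from the glycerols, make new buffer with 150 to 200 µM acetosyringone, and use your previous ODs. To tell the causes apart, put the same GFP and R3a/AVR3a suspensions into a greenhouse plant and a borrowed young plant kept cool. If only the cool plant responds by day three or four, it was the plants and their conditions. If both fail, try a colleague's working GFP strain.

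Should the greenhouse be your only option, shade the coolest bench, infiltrate late in the day during a mild spell, and leave a temperature logger at leaf height.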